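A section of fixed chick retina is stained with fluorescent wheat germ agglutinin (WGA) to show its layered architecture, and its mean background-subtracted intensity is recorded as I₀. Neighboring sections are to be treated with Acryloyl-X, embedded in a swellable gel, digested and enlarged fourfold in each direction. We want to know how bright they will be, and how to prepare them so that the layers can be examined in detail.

Let N fluorophores occupy a volume V, so that I₀ is proportional to N/V. Processing keeps a fraction R, and linear expansion by E increases the volume to E³V. Hence

I = I₀R/E³.

For E = 4, the tempting answer I₀/64 is too high by a factor of 1/R. Now R depends on attachment, and Acryloyl-X attaches through amines. WGA contains few lysines, so its R is expected to be low. An antibody's value cannot be substituted, and a large I₀ says nothing about R.

Since the magnification fixes E, the remedy is to make retention independent of WGA's lysines. Stain with biotinylated WGA and wash. Bind acrylamide-modified streptavidin and wash again, all before gelation, so that it copolymerizes at the stained sites. Anchor, gel and digest. Remove the protease, fill the streptavidin's vacant sites with biotin-coupled fluorophore, wash and expand. Free biotin would block those sites and must be excluded.

The loss is documented only qualitatively, and laboratories differ in their findings. Measure the direct label's R as the after-to-before ratio of integrated, background-subtracted signal in one anatomical volume at matched settings. Then test the transferred label against it and a no-WGA control.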